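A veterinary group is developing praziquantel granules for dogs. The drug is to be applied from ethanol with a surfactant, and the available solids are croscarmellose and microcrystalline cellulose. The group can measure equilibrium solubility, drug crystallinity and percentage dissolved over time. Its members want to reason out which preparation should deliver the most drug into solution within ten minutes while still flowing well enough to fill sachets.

Load the croscarmellose alone, and introduce the cellulose after drying. This starting point follows from how a dissolution reading arises.

Dissolution rate is approximately k × A × (Cs − C), where k describes mass transfer, A is wetted drug area, Cs is solubility and C is bulk concentration. A solubility assay measures Cs, and diffraction describes crystal order. Neither measures A, so high solubility and low crystallinity cannot guarantee speed.

The wetted area depends on where the drug settles as ethanol evaporates. Cellulose present at that stage might spread the drug out or enclose it in aggregates. These mechanisms are unproven, but release can indeed end up faster or slower than from a dry blend. Since cellulose is needed only for flow, it can wait.

Therefore, knead the solution into 2.5 parts croscarmellose per part of drug, dry at 40 °C for a day, sieve, and mix in cellulose until the granules flow.

Support comes only from ezetimibe, and findings vary among laboratories. Measure praziquantel release against both a dry blend and the same composition dried with cellulose, matching the granule sieve fractions.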